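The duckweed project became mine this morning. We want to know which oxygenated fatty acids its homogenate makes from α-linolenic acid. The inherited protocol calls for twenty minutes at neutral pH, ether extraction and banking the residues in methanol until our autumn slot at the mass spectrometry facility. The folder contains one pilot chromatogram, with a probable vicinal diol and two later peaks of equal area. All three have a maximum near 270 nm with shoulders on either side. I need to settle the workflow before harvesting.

A vicinal diol plus twin diols, all with triene spectra, makes me think of water opening an allylic epoxide. My instinct is that none would remain, since leukotriene A4 lasts only seconds in buffer. But the 15,16-epoxytriene from this substrate apparently persists through half an hour of incubation and an ether extraction. If duckweed makes it, months in methanol could replace it with two equally abundant 9-methoxy-16-hydroxy isomers. I would miss a real product and describe two false ones.

The storage solvent is therefore my main change. I will extract with as little acid exposure as possible, remove water and evaporate without warming. One portion gets chromatographed that day. The bulk goes into about 1 mL of dry acetonitrile, under argon at −80°C, in amber vials with PTFE-lined caps. A small portion goes into methanol as a comparison.

During reduction and esterification I must keep methanol contact short, and I will avoid acidic aqueous eluents, which could also open the epoxide. I will run the reduced methyl esters on silica with 0.7% isopropanol in hexane at 210 nm, then 5% at 270 nm. The order should be 13-hydroxide, any epoxy alcohol, methoxy pair, 15,16-diol and 9,16-diols.

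Adducts and diols share a chromophore, so the facility must examine the collected peaks as trimethylsilyl ethers, before and after hydrogenation. The unhydrogenated derivatives should have masses of 410 and 468, respectively. After hydrogenation, I expect C9 fragments at m/z 201 for adducts and 259 for 9,16-diols.

If the pair accumulates in methanol and is missing from acetonitrile, epoxide reached my extract. I will label the pair as artifacts and add it to the hydrolysis diols. The 9,16-diols alone cannot settle the matter, because double dioxygenation also supplies them.

The precedent is one enzyme system, with the epoxide inferred indirectly. Aprotic storage is unproven too, so I will check stored material against my first-day trace.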